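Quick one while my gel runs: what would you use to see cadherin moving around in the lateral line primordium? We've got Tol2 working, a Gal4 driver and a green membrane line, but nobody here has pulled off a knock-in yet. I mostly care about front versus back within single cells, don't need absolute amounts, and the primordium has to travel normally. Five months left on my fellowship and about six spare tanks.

I'd inject a Tol2 UAS construct carrying zebrafish cadherin-2 with C-terminal mScarlet-I into your Gal4 driver crossed to the green membrane line, and image the mosaics directly. Isolated labeled cells are ideal here, because you can tell whose front or back the signal belongs to. You could have data in four to six weeks with hardly any tank space.

Excess cadherin can stall migration, so build two versions in parallel: full-length, and one with EC2 through EC4 deleted and the fluorophore replacing all but the first few charged residues of the tail. The short version associates with the cell's own cadherin and lets cerebellar neurons migrate even when bright. The primordium may differ, so use it if migration is normal and its distribution matches dim full-length signal. Avoid adhesion-dead versions that keep the tail, which can be dominant negative, probably by competing for catenins.

Start with 10 to 20 pg of plasmid and 25 pg of transposase mRNA at the one-cell stage. Use 4x or 5x UAS if available, and pick the dimmest usable cells, especially with full-length. Inject a couple of hundred embryos, screen at 26 to 28 hours, and image at roughly 30 to 40 hours in 0.8% low-melt agarose with tricaine at 28 degrees. Take stacks every 30 to 60 seconds for cadherin dynamics, or every 5 minutes for migration.

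Divide background-subtracted red by green before comparing front and back, so extra membrane doesn't masquerade as enrichment, bearing in mind that neighbors contribute green too. Measure at the cell edge, because red proteins linger in lysosomes. Check that primordium speed and neuromast spacing match uninjected siblings, that labeled cells keep their place, and that asymmetry doesn't depend on brightness.

I'd also ask today about the existing cdh2 BAC reporter lines. They give more natural levels and are the best fallback if both constructs misbehave, but the GFP and tandem timer versions clash with your membrane label, and you'd need transplants for clean single-cell measurements. Skip the knock-in on this timescale. Raise some injected fish in two or three tanks as a backup, but with about three months to breeding, plan on the mosaics carrying the project.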